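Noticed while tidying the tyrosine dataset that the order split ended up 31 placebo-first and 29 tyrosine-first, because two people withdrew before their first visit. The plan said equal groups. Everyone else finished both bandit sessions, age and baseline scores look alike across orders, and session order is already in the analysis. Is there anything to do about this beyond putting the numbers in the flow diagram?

No, there's nothing else to fix. A 31 to 29 split costs a negligible amount of precision, and order is already in your analysis. Both people withdrew before receiving anything, so their leaving can't have been a response to treatment.

Put the numbers in the flow diagram, with the withdrawals under their assigned order and reasons if known, and add a methods sentence such as "Two participants withdrew before their first visit, leaving 60 who completed both sessions (31 placebo first, 29 tyrosine first)." Then run the analysis as planned.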